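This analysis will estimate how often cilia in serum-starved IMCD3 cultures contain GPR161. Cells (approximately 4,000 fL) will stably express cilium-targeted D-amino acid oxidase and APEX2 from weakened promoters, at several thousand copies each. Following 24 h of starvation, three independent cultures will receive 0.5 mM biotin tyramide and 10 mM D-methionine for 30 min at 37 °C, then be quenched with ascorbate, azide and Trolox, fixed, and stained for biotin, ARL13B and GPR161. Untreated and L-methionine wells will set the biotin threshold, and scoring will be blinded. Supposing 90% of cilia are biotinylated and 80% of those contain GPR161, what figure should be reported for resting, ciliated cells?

The oxidase makes peroxide for 30 minutes before fixation, which would matter if it stressed cells enough to alter GPR161 trafficking. As a rough estimate, 5,000 enzymes turning over 100 times per second make 500,000 molecules per second, or 0.2 µM per second in 4,000 fL. Cellular peroxidases clear peroxide in a fraction of a second, so the cell-wide increase should be tens of nanomolar at most, around the physiological range. Concentrations will be higher in the cilium, but APEX2 consumes peroxide there and the remainder diffuses away rapidly. The cells can therefore be treated as resting.

The figure to report is about 80% of cilia containing GPR161, stated as measured among the 90% that were biotinylated, with the mean and spread of the three cultures. The product, 72%, is the double-positive fraction and would assume that every unlabelled cilium lacks GPR161. The unlabelled tenth can only move the overall value between 72% and 82%, and scoring GPR161 across all ARL13B-positive cilia in the same images gives it directly.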